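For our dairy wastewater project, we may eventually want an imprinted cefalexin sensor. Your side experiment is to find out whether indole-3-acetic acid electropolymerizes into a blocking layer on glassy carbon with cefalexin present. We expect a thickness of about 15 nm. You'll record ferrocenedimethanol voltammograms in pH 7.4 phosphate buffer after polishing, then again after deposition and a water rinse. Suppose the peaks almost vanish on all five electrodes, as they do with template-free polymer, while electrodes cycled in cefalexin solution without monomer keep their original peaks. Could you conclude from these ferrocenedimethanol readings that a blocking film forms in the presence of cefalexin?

The main question is whether anything besides a film could remove nearly the whole signal. Repolishing and small changes in temperature or probe concentration typically shift peak currents by several percent, far short of what you describe on five electrodes. Ferrocenedimethanol is neutral before oxidation, so charged carboxylates on the surface at pH 7.4 would not simply repel it. It also exchanges electrons quickly and is fairly insensitive to the surface chemistry of carbon.

Cefalexin or its oxidation products could foul the electrode, or the cycling itself could damage it. However, your electrodes cycled in cefalexin without monomer keep their peaks, which rules out either as a sufficient cause. Leftover soluble monomer is also a poor explanation, since a water rinse and transfer to fresh buffer would leave at most a thin adsorbed layer, through or around which this probe would still react.

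A 15 nm insulating film, by contrast, is roughly ten times the distance over which electrons tunnel effectively, so it should suppress the peaks just as your template-free polymer does. Scattered patches would not. In the few seconds of an ordinary scan, the probe diffuses tens of micrometres, so even a modest area of closely spaced gaps would give substantial current. Nearly vanished peaks therefore imply nearly complete coverage.

The readings cannot confirm the thickness, because a 5 nm film and a 50 nm film could both block almost completely. Nor do they show that cefalexin is trapped or leaves selective cavities. Those points matter for the eventual sensor, but your present claim depends on neither.

So yes, with those results you could conclude that indole-3-acetic acid forms a blocking film in the presence of cefalexin. There is little risk of being misled, and the experiment can go ahead as planned.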